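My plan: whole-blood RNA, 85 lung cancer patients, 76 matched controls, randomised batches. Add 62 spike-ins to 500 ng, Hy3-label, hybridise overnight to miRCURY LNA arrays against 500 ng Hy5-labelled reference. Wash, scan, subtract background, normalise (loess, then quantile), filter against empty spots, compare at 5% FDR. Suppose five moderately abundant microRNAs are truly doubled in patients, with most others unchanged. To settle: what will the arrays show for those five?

The five should appear higher in patients and very probably all pass 5% FDR. I expect measured increases near or somewhat below twofold, roughly 1.5- to twofold.

Could labelling, hybridisation or normalisation hide a real doubling? The distortion would have to differ between groups or flatten the response almost completely. Every patient and control is labelled with Hy3 and read against the same Hy5 reference, so dye bias and sequence-specific differences in labelling or probe affinity cancel when I compare groups. Randomisation turns batch variation into noise. Moderately abundant microRNAs sit above background and below saturation, where signal follows input, and they will survive the empty-spot filter. Loess and quantile normalisation can remove a widespread shift, but five changes among a few hundred detected microRNAs barely alter the distribution. Residual background and cross-hybridisation may compress the ratios a little without changing their direction.

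The sample size leaves ample room for that compression. Assuming a between-person standard deviation of roughly 0.7 log2 units, groups of 85 and 76 give a standard error of about 0.11 for the difference. Even a doubling compressed to 1.5-fold, or 0.58 log2 units, lies about five standard errors from zero, enough to survive correction for several hundred tests.

I will run the plan as written, with the spike-ins confirming that each array labelled and hybridised properly.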